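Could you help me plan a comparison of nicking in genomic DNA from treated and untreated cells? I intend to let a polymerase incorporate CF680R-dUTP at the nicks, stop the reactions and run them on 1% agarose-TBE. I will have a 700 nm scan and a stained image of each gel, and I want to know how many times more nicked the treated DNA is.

Pass every stopped reaction, including controls, through a P30 gel-filtration spin column before loading. In the limited bench experience available, CF680R-dUTP consistently carries fluorescent impurities, some of which run with genomic DNA. A band well clear of free nucleotide therefore doesn't prove incorporation, and shared background pulls your ratio toward one.

For each dye batch, also prepare DNA with the usual amount of dye but no polymerase. Run this control both unpurified and column-purified beside your weakest sample. The first lane reveals the background, and the second shows whether cleanup removed it.

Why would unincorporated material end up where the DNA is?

That isn't known, and neither is its identity. It might migrate there by itself, or it might stick to DNA or reaction proteins. Either way, fluorescence there without polymerase is background.

Scan first, then stain, divide each band's fluorescence by its DNA signal, and express treated relative to untreated. If the purified control still glows, try another batch or dye. If it is negligible beside your weakest sample, report the ratio.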